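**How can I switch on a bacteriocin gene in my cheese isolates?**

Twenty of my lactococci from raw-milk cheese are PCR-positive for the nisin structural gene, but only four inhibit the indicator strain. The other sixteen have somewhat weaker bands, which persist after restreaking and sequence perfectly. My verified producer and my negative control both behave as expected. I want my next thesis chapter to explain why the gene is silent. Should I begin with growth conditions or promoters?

**Best answer**

The usual first move is to vary the medium and measure expression, but that assumes the sixteen have the gene. A band can come from template a thousand to millions of times less abundant than in a carrier. Sequencing it doesn't tell you whose DNA it is, and even five single-colony passages may not clear it. Find out whether there is about one copy per genome before studying regulation.

1. Prepare DNA from an early purified culture of all twenty isolates.
2. Set up replicate qPCRs for the nisin gene and a single-copy chromosomal gene such as tuf, loading equal DNA. Add your producer, your noncarrier and an extraction blank.
3. Check the melting curves. From a dilution series, fit Cq against log10 template for each assay and calculate E = 10^(−1/slope).
4. Subtract each isolate's Cq from the producer's to get ΔCq for each gene. Relative abundance is R = E_nisin^ΔCq_nisin / E_tuf^ΔCq_tuf.
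5. Look for clusters in log R, as this is the deciding step. R near 1 supports carriage, allowing for plasmid copy number. R around 0.001 or less, meaning a target some ten or more cycles late, is a trace signal. In between, test individual colonies for a mixture or gene loss.
6. Repeat the qPCR over about five passages. Stable carriers stay level, while traces wander far below them or disappear.
7. Sequence representative and unclear genomes. Expect recognizable flanks and coverage similar to or above the chromosome's. Search the raw reads as well, since assemblies can drop plasmids. With few isolates, you can sequence them all instead of doing qPCR.

The evidence behind these thresholds is narrow, which is why step 7 matters. A low R also won't tell you whether the source is extracellular DNA, rare carrier cells or lab contamination.

Save the promoter work for confirmed carriers that still fail to inhibit. The others give you no grounds for claiming a silent gene.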